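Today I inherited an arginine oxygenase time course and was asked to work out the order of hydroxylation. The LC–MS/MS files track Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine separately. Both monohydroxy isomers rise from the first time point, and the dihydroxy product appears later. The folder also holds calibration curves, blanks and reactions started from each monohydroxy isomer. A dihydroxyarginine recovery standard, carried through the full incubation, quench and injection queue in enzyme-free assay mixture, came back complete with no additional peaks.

A rushed answer could wrongly dismiss one isomer as a decomposition product and force these data into a single ordered route. That explanation deserves attention when dihydroxyarginine forms and then decays during incubation or handling, because losing a hydroxyl can produce an isomer the enzyme never made.

Here, though, the recovery standard went through the same mixture, quench and wait, and it survived intact. Unlike an ordinary blank, it actually contained the compound that might have decayed. Both isomers also appear ahead of the dihydroxy product. I have no reason to spend a week aging supernatants, and I can read the time course in the usual way.

1. I will check each isomer's diagnostic fragments against its standard, making sure that neither contributes signal to the other's channel.
2. I will convert peak areas to concentrations with each compound's own calibration curve and subtract any background in the blanks. Equal areas need not mean equal amounts.
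3. I will confirm that the arginine consumed roughly matches the sum of the products.
4. I will fit the early, linear rise of each isomer, before appreciable second oxidation. Calling those slopes vδ and vω, the share of first hydroxylation at Nδ is approximately vδ/(vδ + vω). This matters most, because later concentrations also reflect how quickly each isomer is consumed.
5. I will compare dihydroxyarginine formation in the reactions started from each isomer, at matched substrate and enzyme concentrations. That tells me whether both are intermediates or one is a dead end.

My scheme will have solid arrows from arginine to both monohydroxy isomers, labeled with their initial shares and uncertainties. Each isomer that supports the second oxidation gets a further solid arrow to dihydroxyarginine. I will report that, under these assay conditions, the enzyme can begin at either nitrogen.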